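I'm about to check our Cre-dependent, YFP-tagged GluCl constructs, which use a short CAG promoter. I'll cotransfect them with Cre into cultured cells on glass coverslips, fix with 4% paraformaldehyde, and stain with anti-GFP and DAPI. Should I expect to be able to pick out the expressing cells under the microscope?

Yes, although finding cells by a tag on a membrane channel can be troublesome. The difficulty arises when each cell holds so little protein that it blends into background. That can happen in dorsal root ganglia after intrathecal AAV delivery, probably because the fusion accumulates less than soluble GFP. Antibody counts there are likely to be low, so neurons are scored by the tag's mRNA.

Your cells, however, are transfected in culture, where these same constructs are visible. Expect recognisable positives of varying brightness among untransfected neighbours, with the proportion depending on your transfection. Stain as planned, image at fixed settings alongside your usual untransfected coverslip, and count by fluorescence.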